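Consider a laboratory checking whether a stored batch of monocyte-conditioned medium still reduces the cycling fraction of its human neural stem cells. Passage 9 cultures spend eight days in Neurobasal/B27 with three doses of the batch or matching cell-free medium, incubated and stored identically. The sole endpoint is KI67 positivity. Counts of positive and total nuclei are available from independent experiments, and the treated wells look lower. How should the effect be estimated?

Each nucleus is scored as positive or negative, so a well with k positives among n nuclei yields y = 100k/n. That value reflects the experiment's baseline, the added medium, any monocyte products and noise.

A matched control shares the first two contributions. The effect at dose d is therefore estimated by D(d) = mean treated y − mean control y.

Subtraction reveals only a response that the culture permits. This matters for DCX and A2B5, whose increases Neurobasal/B27 can mask, and extended passaging can also eliminate the A2B5 increase. Interpreting flat lineage markers would require a repeat with low-passage cells in KnockOut DMEM/F-12 with B27. Here, however, the only endpoint is KI67, which does respond in Neurobasal/B27. The ordinary comparison holds, and no change of medium is needed.

Wells from one experiment share a baseline, which calls for a random intercept. Allowing D to vary with dose then gives:

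y ~ conditioning × dose + (1 | experiment).

Report each D(d) with its confidence interval. Reliably negative differences show that the batch still lowers the cycling fraction.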